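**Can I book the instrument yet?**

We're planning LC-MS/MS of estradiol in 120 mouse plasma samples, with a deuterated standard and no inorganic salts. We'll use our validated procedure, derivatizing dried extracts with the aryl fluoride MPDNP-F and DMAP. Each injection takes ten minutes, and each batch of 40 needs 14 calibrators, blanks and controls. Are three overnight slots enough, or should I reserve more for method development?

**Best answer**

Extra time would be warranted if you were carrying a catalyst into a reaction that it might not suit, since lost product means lost sensitivity. Your plan resembles such a case. With estradiol, DMAP gives only about 40% of the carbonate yield using pyridine-3-sulfonyl chloride, and 70% using dansyl chloride, whereas quinuclidine in acetonitrile matches carbonate.

That shortfall belongs to sulfonylation, however, and you have no sulfonyl chloride. The right base depends on the reagent, and DMAP does promote estradiol's reaction with MPDNP-F, the very pairing you validated.

Keep DMAP and skip further development. Each batch comes to 54 injections, or nine hours, so book the three nights and run your usual controls.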